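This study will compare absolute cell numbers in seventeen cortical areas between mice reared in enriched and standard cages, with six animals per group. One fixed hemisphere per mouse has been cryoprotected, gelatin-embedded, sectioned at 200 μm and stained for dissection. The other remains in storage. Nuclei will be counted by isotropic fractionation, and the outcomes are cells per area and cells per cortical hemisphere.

Regional counts will be calibrated within each animal, because sectioning and microdissection can lower their sum by a quarter or more despite unwashed suspensions and apparently complete collection.

The stored hemisphere's cortex will be dissected whole, with matching outer limits and white matter treatment, and its count will supply the hemisphere total. Sectioned tissue will be pooled by area, homogenized in 500 μl containing DAPI and sampled directly from the homogenizer.

We will compute F = intact count / summed area counts for every mouse and multiply its areas by F before calculating group means. Raw counts and factors will be reported.

Quality checks will compare F across animals and housing groups, and intact counts against independent, anatomically equivalent values. Corrected sums equal intact counts by definition and will not serve as validation.

A mouse lacking its intact side will receive a borrowed factor of 1.4 and be flagged as an estimate. Because this value is provisional, it will be varied over at least 1.25-1.6.

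The analysis assumes hemispheric symmetry and cannot correct loss that favors particular areas or cell types.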